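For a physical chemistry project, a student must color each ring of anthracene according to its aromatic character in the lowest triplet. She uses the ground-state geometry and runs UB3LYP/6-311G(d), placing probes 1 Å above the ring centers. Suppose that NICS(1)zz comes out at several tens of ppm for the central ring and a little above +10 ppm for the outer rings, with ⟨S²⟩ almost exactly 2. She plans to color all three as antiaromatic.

Such numbers come from the computed response of the electrons to a perpendicular magnetic field. NICS(1)zz equals −σzz at the probe, so it inherits any error in the electronic description.

**1. Which color is in doubt?**

The outer-ring color is doubtful. UB3LYP makes small acene triplets look about 10–30 ppm more antiaromatic than full π-space CASSCF does, even with almost pure spin. That is enough to disguise a nonaromatic ring, although the central assignment survives.

**2. Which calculation should decide the matter?**

She should run triplet-optimized CASSCF-GIAO with fourteen π electrons in fourteen orbitals, retaining her geometry and basis. This includes nondynamic correlation. An outer-ring value within a few ppm of zero means nonaromatic, and isotropic NICS(0) and NICS(1) should then be small too.

**3. What if her computing allowance is too small?**

She should repeat the job with UHF-GIAO, which generally leans toward aromaticity instead. Where the methods agree, she keeps the color. If they give modest values of opposite sign, she marks the ring probably nonaromatic and prints both, without presenting them as strict limits.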